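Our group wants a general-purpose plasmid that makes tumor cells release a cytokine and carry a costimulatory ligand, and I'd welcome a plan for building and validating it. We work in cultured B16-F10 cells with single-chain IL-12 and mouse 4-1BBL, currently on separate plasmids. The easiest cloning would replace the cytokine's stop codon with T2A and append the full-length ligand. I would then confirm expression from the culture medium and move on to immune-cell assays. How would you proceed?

What catches my eye is the position of 4-1BBL behind IL-12 and T2A. In cultured B16-F10 cells, that arrangement all but eliminates the ligand's surface staining and leaves cytokine secretion healthy. Testing the medium would give you a pass on a plasmid that does half its job. Reverse the genes and measure each product.

1. Begin the frame with 4-1BBL. Retain its membrane anchor, delete its stop codon and give it no signal peptide.
2. Add T2A, which separates the two proteins during translation, followed by IL-12 with its leading signal peptide and the only stop codon. T2A leaves about twenty residues on the ligand's outward-facing, receptor-binding C-terminus. Accept them, since this order brings the proportion of ligand-positive B16-F10 cells back to about what separate plasmids give, with IL-12 still secreted.
3. Transfect the new construct alongside your existing pair and a negative control. Match total DNA, for instance at 600 ng for each well seeded with 10,000 cells.
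4. Two days later, measure IL-12 in the supernatant by ELISA and surface 4-1BBL on intact cells by flow cytometry.
5. Proceed if both are within about twofold of the pair. If both are poor, troubleshoot transfection before touching the design. If the ligand alone is missing, work with the separate plasmids.
6. Test function by co-culturing the cells with spleen cells and measuring interferon-gamma.

Expect that last readout to be around one-sixth of what separate plasmids induce. That is no reason by itself to abandon the construct. In mice with these tumors that also receive anti-PD1, the two formats give similar survival, although that falls short of showing they are equivalent.

Clone the version with 4-1BBL at the front, and make the surface stain part of its validation.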